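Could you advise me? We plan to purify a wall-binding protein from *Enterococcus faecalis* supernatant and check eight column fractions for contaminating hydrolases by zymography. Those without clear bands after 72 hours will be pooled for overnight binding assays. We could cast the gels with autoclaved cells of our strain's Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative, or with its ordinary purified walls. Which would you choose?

You will be certifying purity from the absence of an indirect signal. Whenever a signal has conditions of its own, something can be present and active without meeting them. In electron microscopy, motors can coat a microtubule yet diffract weakly, because diffraction needs orderly arrangement as well as attachment.

Your added condition is that cut wall must escape from the gel. Ordinary walls are probably too tightly linked for a few cuts to free much, so you could pool a contaminated fraction and have it nick your binding substrate overnight.

Choose the derivative. Its cells are less cross-linked and can expose a muramidase that leaves no trace on normal walls, while avoiding the poor digestion that can come with a different strain. Collect them in exponential phase and use about 0.2% weight/volume. Make one gel with unstripped cells and another with cells stripped in trichloroacetic acid, since polymer removal favours certain hydrolases and disables others. Pool only fractions that are blank on both, and describe them as having no detectable activity.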